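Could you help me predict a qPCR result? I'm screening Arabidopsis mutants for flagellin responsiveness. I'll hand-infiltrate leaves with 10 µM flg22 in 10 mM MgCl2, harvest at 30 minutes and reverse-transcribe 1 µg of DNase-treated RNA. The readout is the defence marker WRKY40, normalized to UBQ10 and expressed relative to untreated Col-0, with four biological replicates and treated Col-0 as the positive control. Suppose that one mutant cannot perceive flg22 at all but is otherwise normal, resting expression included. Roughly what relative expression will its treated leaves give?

Without flg22 perception, the peptide contributes nothing, but could infiltration itself induce the marker? WRKY40 responds rapidly to touch and wounding, and 30 minutes falls near the peak of that response. Your otherwise normal mutant will still sense the syringe pressure and flooding. Untreated Col-0 experiences neither, so this induction stays in the ratio and could make a completely insensitive mutant look partly responsive.

Add buffer-infiltrated leaves for each genotype, harvested at 30 minutes. Against its own mock, this mutant should give about 1. Against untreated Col-0, expect a value well above 1, very roughly 5- to 30-fold depending on handling, though probably below treated Col-0.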